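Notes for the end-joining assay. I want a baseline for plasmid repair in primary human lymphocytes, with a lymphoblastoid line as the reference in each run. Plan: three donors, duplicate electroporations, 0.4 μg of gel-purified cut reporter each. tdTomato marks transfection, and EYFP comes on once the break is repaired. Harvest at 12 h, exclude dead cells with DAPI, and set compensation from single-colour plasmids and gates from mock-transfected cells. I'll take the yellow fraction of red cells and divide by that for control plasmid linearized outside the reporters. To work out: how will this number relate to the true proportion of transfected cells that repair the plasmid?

The normalised yellow fraction should approximate the proportion of transfected cells that have repaired the plasmid, with the control correcting for cells in which EYFP goes undetected. It would read low if making a second fluorescent protein killed repairing cells before harvest. However, 12 hours allows only modest accumulation, EYFP is well tolerated, and most death will come from electroporation and DNA uptake regardless of repair. The control cells also make both proteins, so they carry the same burden. Selective death is too small to matter. The ratio stands as a good estimate of the proportion of viable transfected cells that have repaired at least one copy by 12 hours.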